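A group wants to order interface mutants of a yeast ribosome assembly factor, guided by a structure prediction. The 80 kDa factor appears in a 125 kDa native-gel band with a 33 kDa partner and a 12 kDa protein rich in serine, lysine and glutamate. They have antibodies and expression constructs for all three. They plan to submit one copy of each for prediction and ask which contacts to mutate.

The predicted contacts depend on which chains go in, so work out how three signals could arrive at one position.

A gel sorts particles by size, shape and charge, and each antibody reports every particle carrying its target. The smallest protein's composition suggests disorder. An extended chain adds drag, so the true trimer could run far above 125 kDa. That chain might also bind itself, putting an unrelated oligomer at 125 kDa. A correct sum can therefore describe a particle absent from the band. Likewise, where human SDHA complexes containing SDHAF4 run near 150 kDa, the 100 kDa band is probably SDHA–SDHAF2 beside SDHAF4 oligomers.

No correction factor exists for disorder, so positions must be measured. The second and third steps below matter most.

1. Write down the monomers, pairs, trimer and self-oligomers.
2. Run dilutions of each purified protein on native and SDS gels. Several native rungs collapsing to one SDS band suggest self-association.
3. Build the candidate complexes, confirm their contents, keep them chilled, and run them next to extract. Commercial markers cannot substitute for these. Any membrane-bound candidate carries detergent and lipid, so reproduce those conditions or add its standard to the extract.
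4. Probe complete lanes for each protein, compare cellular and purified ladders, and set aside candidates whose properly matched standards migrate elsewhere.
5. Examine deletion and rescue strains. Signal that survives removal of a partner probably does not represent that complex. Measure expression, because excess protein can create oligomers.
6. Co-immunoprecipitate from those strains and see whether binding comes and goes with the band.

Submit chains together only where migration and binding agree, and mark the remaining assignments as inferred. Even a match can conceal extra partners. These effects have not appeared consistently across laboratories, so the group should check them in its own gel system before ordering mutants.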